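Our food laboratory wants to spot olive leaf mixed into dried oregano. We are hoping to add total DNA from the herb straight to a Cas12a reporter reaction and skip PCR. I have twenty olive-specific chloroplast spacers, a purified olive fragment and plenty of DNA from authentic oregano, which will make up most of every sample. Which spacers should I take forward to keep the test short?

Most people would start by racing the guides in buffer and checking which have the fewest matches in oregano. Neither step is sufficient. Cas12a pauses wherever a PAM adjoins a seed match, and the resulting slowdown varies severalfold among guides even when those sites are equally common. The buffer winner may well lose in an extract.

Sort your twenty by the seed, meaning the eight guide bases closest to the PAM. Keep those in which A and G together fill about five or more positions, and favor the GC-poor ones among them, as these typically withstand background best. Set aside seeds dominated by C and U. Uracil-rich seeds typically fare worst, however attractive their low GC looks. Let matches to abundant repeats count against a finalist.

Next, spike your olive fragment into a realistic amount of oregano DNA, in triplicate for each finalist. Subtract oregano-only wells and select the earliest half-plateau time. Do this at the olive level you must detect, because the guidance comes from limited AsCas12a work at nanomolar target and may not transfer to plant DNA or other enzymes.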